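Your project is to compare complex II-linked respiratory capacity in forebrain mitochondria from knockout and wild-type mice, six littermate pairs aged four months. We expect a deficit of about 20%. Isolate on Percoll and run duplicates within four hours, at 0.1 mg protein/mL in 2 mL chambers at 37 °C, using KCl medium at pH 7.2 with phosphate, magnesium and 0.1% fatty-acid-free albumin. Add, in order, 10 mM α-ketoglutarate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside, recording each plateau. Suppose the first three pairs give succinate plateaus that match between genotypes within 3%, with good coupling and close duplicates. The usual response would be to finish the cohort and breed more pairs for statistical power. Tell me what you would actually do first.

Three pairs agreeing within 3%, with close duplicates, do not look like a 20% deficit lost in noise. More mice would sharpen this number, so I first need to know whether it measures complex II capacity.

Damaged preparations could flatten a difference, but good coupling argues against that. More protein improves the signal while exhausting oxygen sooner, and succinate comes late. Still, oxygen starvation should give a collapsing rate, and I have plateaus. Too little rotenone would leave complex I contributing and too much could have other effects, but 1.5 µM should be ample even with albumin. ADP at 2 mM should be saturating.

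Malate is harder to dismiss. A little supports the earlier NADH-linked steps, but more competes with succinate for entry and can supply oxaloacetate, a potent inhibitor of complex II. Rotenone curbs new oxaloacetate formation without removing the malate or instantly freeing inhibited enzyme. At 2 mM, after a spell of active respiration, I could be on the inhibitory side. Equal fractional inhibition would preserve a 20% difference, but a rate limited by transport, or by unequal activation of the enzyme, could hide it.

There is also a possible ceiling downstream. With ADP present, the rate depends partly on nucleotide exchange and ATP synthase, and nothing in this sequence bypasses them. Good coupling and tight duplicates would look just the same under either limit. Neither is demonstrated, and the knockout may simply have no deficit.

I would hold off on extra breeding and use the next scheduled pair to test the readout. From each preparation I would run the existing sequence alongside chambers given rotenone, succinate and ADP without the earlier substrates, finishing both with an uncoupler titration after atractyloside. If a genotype gap appears, I would confirm it in the remaining pairs with the revised assay. If they still match, I would finish the six pairs and report no detectable deficit. I am fairly confident that this check will tell me more than additional animals would.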